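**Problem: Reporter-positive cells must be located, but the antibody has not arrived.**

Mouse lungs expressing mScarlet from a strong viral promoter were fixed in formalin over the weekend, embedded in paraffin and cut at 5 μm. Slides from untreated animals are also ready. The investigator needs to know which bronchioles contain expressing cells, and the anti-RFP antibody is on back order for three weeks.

Image the protein's own fluorescence now. Remove the wax with xylene, rehydrate through graded ethanol, apply aqueous DAPI mountant and examine by widefield. Omit antigen retrieval, since heating may extinguish the signal. Accept cells clearly brighter than untreated lung at equal exposure.

Waiting may be unnecessary, because plentiful mScarlet or TagGFP2 can remain visible through two days of formalin and routine embedding. However, laboratories report mixed outcomes across reporters and tissues, even at high expression. Save adjacent sections for the antibody, both to verify a known positive and to resolve faint or blank slides.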